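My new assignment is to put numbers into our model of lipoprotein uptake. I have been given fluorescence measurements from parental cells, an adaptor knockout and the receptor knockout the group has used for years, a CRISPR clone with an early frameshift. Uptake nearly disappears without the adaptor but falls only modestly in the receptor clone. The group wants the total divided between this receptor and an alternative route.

I could divide the clone's background-corrected uptake by the parental value and call that the alternative route's share. But if a shorter receptor survives the frameshift, I would be assigning its work to an imaginary pathway. I cannot guess the size of that error.

First I need to see which isoforms bypass the edit. Then I will blot cells grown under assay conditions, using antibodies that cover those products, alongside parental cells and a confirmed null if we can borrow one. Transcript levels will not decide this.

If the clone is still questionable, the model waits for a full coding deletion with verified protein loss. I will run that beside all three existing lines, comparing the fraction of impaired cells and the depth of impairment, then check with a different uptake label and receptor add-back.

Should the deletion fall to the adaptor knockout's level, these data need no second adaptor-dependent receptor, although a co-receptor could exist. Should uptake stay higher, I will model that excess as capacity available without this receptor and test other candidates in the deletion background.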